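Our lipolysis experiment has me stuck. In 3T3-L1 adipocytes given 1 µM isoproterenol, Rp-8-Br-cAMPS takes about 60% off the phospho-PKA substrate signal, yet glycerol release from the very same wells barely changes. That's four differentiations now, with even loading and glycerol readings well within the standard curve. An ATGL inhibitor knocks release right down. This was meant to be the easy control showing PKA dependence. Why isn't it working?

Your isoproterenol is probably too high. At 1 µM it activates far more PKA than maximal lipolysis needs. The blot sums many substrates, while lipolysis depends on a few at the lipid droplet, so the signal can fall by 60% with release intact. High cAMP also competes against Rp-8-Br-cAMPS, so partial inhibition on the blot is expected. The ATGL result shows that the glycerol reflects real lipolysis, but doesn't test PKA.

1. Run isoproterenol from 0.1 nM to 1 µM with and without inhibitor. Expect a rightward shift with much the same maximum, and the clearest inhibition near the EC50 for glycerol release, often in the low nanomolar range. Use that dose for your control, make dilutions fresh with ascorbate, and omit any IBMX.
2. Collect glycerol over 30 to 60 minutes in medium with 2% fatty acid-free BSA, checking that release is linear, because a late plateau can hide a slower rate. Keep the inhibitor present throughout.
3. Blot those wells for phospho-HSL Ser660 and phospho-perilipin. If these stay high while the overall ladder falls, the substrates that matter are escaping inhibition.

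If the curve doesn't shift and those sites remain phosphorylated, raise the antagonist concentration or use adenoviral PKI. H89 is a poor tiebreaker because it can also block beta receptors. Only if those sites fall to basal while release persists would I look at another route, such as ERK.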